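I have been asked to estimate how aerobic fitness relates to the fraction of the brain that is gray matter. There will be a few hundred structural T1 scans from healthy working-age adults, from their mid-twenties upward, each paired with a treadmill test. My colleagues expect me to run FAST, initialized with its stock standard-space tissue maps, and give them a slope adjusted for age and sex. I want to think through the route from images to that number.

First I must segment every brain with no priors at all. Starting FAST from the stock MNI maps gives gray and white matter that overlap manual labels worse than if I had supplied nothing, and both tissues enter my fraction. Nor can I fully repair such a run by averaging it into study priors. That helps, but leaves me behind where I would be with averages of prior-free maps.

I will therefore extract and bias-correct the brains, run plain FAST and hold on to the partial volume estimates. Next I will split the participants by decade of age. Half-decades give similar results, so I may as well have more people in each average.

Each decade needs a template. I can normalize intensities to put the mean of pure gray matter at 100, line the scans up rigidly and take their mean. Then I will alternate nonlinear ANTS registration with fresh averaging, moving from 50×0×0 iterations to 50×50×0 to 50×50×50. Once the root mean square difference from one template to the next has plateaued, I will warp everyone's tissue maps with their last transforms and average them tissue by tissue.

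After that, I will register the right decade's priors to each person and run FAST again, passing the priors through `-A` and the transform through `-a`. I must remember `-P`. Without it the priors only initialize the fit, and age matching buys nothing clear. With it, priors from the wrong age group cost accuracy, so the lookup needs to be right.

Is the extra pass justified? I can expect better overlap than the stock setup for both tissues, with most confidence in those under 40. Against plain FAST, the clear gain is confined to gray matter, which is what my colleagues care about. I will calculate gray volume divided by gray plus white volume from the final maps, and fit the fitness slope to that.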